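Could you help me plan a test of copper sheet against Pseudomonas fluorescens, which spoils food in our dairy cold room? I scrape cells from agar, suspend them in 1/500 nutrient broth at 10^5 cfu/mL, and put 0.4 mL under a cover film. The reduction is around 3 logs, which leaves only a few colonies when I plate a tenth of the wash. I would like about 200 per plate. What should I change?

Raise the inoculum, and keep your agar pre-culture and exposure time. Those two are likely to matter most. Liquid-grown E. coli is harder to kill than agar-grown E. coli, so get your extra cells from plates.

A copper-binding calculation suggests that crowded cells shield one another, but on the metal it can badly underestimate killing. For E. coli, the reduction appears roughly constant from 10^5 to 10^9 cfu/mL.

Define R = log10(control count / copper count), using inert coupons incubated equally long. Then plan with survivors = density × volume × 10^(−R). You need 2,000 survivors per coupon, so start at 2,000 / (0.4 × 0.001) = 5 × 10^6 cfu/mL.

The evidence is thin, laboratories report mixed results, and Pseudomonas may differ. Run 5 × 10^5, 5 × 10^6 and 5 × 10^7 cfu/mL together, using at least three independent cultures. Regress R on log10 density, and check that the slope's confidence interval excludes any change you would care about. Report the raised inoculum as a modification.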